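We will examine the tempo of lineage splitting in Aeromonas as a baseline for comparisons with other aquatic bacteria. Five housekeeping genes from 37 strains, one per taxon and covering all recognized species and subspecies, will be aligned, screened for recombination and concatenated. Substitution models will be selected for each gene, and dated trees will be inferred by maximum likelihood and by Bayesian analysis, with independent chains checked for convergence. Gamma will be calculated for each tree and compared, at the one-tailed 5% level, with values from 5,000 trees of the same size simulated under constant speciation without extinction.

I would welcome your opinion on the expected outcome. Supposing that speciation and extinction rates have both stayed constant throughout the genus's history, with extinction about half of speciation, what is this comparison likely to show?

The comparison will most likely show no significant slowdown, with a mildly positive gamma, roughly +1. Young lineages have had little time to go extinct, so constant extinction concentrates surviving branching events near the present. The pure-birth simulations centre on zero, with a lower cutoff near −1.645, which your trees should rarely cross.

Undescribed species would push gamma downward, but with extinction at half of speciation, about half of all species would have to be missing at random just to cancel the upward shift. A significant slowdown would typically require considerably more. Even an upper-tailed test would usually miss this much extinction with 37 tips, so expect constant rates to stand unrejected.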